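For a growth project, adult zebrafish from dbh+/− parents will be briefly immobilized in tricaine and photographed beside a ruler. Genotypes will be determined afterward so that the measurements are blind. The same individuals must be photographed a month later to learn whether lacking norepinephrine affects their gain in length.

A growth rate requires two lengths, so each fish must outlive its first anesthetic. Routine tricaine, 0.16 mg/ml, often kills dbh−/− adults and would selectively remove the group of interest. They survive 0.08 mg/ml. Since blinding hides which fish they are, the entire cohort needs 0.08 mg/ml from the first photograph onward. Dilute buffered 4 mg/ml stock fiftyfold and keep exposure short. The evidence is limited to one laboratory's fin clipping, so monitor recovery and genotype any losses. Avoid spawning the cohort between photographs, as homozygotes sometimes die during or just after mating.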